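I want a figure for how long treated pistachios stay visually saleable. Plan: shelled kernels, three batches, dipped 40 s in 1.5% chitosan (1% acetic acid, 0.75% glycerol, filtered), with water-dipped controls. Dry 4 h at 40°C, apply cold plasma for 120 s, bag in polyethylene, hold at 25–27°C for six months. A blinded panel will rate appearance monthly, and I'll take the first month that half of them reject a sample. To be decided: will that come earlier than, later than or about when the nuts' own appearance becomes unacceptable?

What matters is whether the panel will be looking at the nut or at an ageing film, since chitosan acetate can yellow, turn hazy or flake in storage. As a rough estimate, a gram of kernels has 5 cm² of surface and retains 50–100 mg of dip. At 2.25% chitosan plus glycerol, that leaves 1–2 mg of solids, or a film about 2–3 µm thick. Cast films that look distinctly yellow are typically tens of micrometres thick, so yours would need to darken intensely to show against green flesh and purple-brown skin. That is unlikely at 25–27°C, and a thin, plasticised film should also stay attached. For the same reason, it is too transparent to hide fading, spotting or mould.

The dip also delivers roughly 0.5–1 mg of acetic acid per gram, which could turn surface chlorophyll olive. Some will evaporate during drying, and much of the rest will be buffered by the chitosan and the kernel. Any dulling that remains is a real change in the treated nut, which your panel should count.

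Leftover water could matter more, because polyethylene would hold it in while mould grew over a few weeks. However, a 40-second dip mostly wets the surface, and four hours at 40°C should remove most of that water. A water activity below about 0.65 at bagging would confirm it.

I expect panel rejection to come at about the time the nuts' own appearance becomes unacceptable, with monthly scoring recording it up to a month late. Dry kernels change colour slowly, so if half the panel never rejects them, report a visual shelf life of at least six months. Keep the claim to appearance, since rancid flavour can develop before anything shows.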